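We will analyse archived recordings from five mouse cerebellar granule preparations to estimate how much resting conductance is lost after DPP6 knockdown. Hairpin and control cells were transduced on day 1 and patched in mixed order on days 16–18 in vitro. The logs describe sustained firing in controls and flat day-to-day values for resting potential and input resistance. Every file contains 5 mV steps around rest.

These measurements arise from current flowing through channels open at rest, whose contribution changes as cultured neurons mature. In cultures only 8–10 days old, the knockdown effect can be underestimated however well the controls are matched. This archive covers days 16–18 and documents stable, mature controls, so the standard analysis is appropriate and no later recordings are needed. We will compute G = ΔI/ΔV for every cell, subtract the knockdown mean from the control mean in each preparation, and report the average loss with a 95% confidence interval.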